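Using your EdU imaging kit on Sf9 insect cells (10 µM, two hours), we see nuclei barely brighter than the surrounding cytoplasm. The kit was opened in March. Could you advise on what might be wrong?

The first thing to replace is the buffer additive, the reducing agent that drives the click reaction. It oxidizes once dissolved, so a stock from March may be spent, particularly if it has yellowed. Substitute freshly made sodium ascorbate at 10 mM final, add it last, and use the cocktail within 15 minutes.

On that run, include Sf9 cells without EdU and, if available, an EdU-labeled mammalian line. These separate three likely causes:

1. If both labeled samples remain dim, detection is still failing. Permeabilize with 0.5% Triton X-100 for 20 minutes, keep EDTA and sodium azide out of the buffers, and replace the dye azide if necessary.
2. If the cytoplasm is bright even without EdU, background is hiding your signal. Use a quarter as much dye azide and wash three times with 3% BSA. If unstained cells also glow, switch to a far-red dye.
3. If only the mammalian cells are bright, Sf9 incorporation is low. Use log-phase cells at 27 to 28 °C and compare 10 and 50 µM EdU for two and six hours. Yeastolate may supply competing nucleosides, so also try pulsing in unsupplemented Grace's medium.

Only cells in S phase will label, so look for a distinctly bright subset within a DAPI mask, as averaging all nuclei can hide a good result.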